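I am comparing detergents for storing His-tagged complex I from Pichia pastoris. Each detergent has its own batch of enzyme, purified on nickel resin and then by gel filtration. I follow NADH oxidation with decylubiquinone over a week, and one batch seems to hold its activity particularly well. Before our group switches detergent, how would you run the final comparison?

Repeat the time course with deamino-NADH (dNADH). Pichia has an alternative NADH dehydrogenase, NDH2, which also reduces decylubiquinone with NADH but essentially ignores dNADH. In Yarrowia, it can survive both columns in amounts that differ between batches. Carryover is less certain in your yeast, but it could make dead complex I look stable, and no-enzyme blanks would miss it.

1. Assay each batch at 0.5 µg/mL with 200 µM decylubiquinone in your usual lipid-containing buffer, with and without 1 µM piericidin A.
2. Start with 200 µM dNADH, and run NADH wells alongside.
3. Divide the magnitude of the A340 minus A380 slope per minute by 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme concentration in mg/mL to obtain µmol/min/mg.

Piericidin-insensitive activity seen only with NADH points to NDH2. Rank the detergents by dNADH rates, treating those that match freshly prepared, inhibited enzyme as background. Do not scale such rates by remaining complex I content. Return to NADH only if both donors agree in rate and inhibitor sensitivity for every batch.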